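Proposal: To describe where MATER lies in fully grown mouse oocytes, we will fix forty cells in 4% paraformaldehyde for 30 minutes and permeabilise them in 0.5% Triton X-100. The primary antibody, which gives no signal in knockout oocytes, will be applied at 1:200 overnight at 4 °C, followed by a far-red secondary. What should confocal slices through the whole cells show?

Review: Most readers would question the antibody's specificity, but the knockout answers that.

My concern is the many hours that separate preserving the sample from reading it. Whatever a preservation step fails to stop can continue, so that the original state gives way to a later one. Nasal swabs illustrate this: their RNA can be degraded on the journey to the laboratory, yet lasts for days if collected into a protease, probably because that destroys the enzymes responsible.

Your night in antibody corresponds to that journey, and what continues is probably movement of incompletely fixed protein. The analogy cannot say where it goes, but MATER can end up as a bright rim around a nearly blank interior. You might then call a cytoplasmic protein cortical.

Long incubations can create this false ring, as can a night in plain buffer before staining. Apply the primary promptly for one hour at room temperature, wash, give the secondary an hour, and mount that day. I would then expect signal throughout the cytoplasm. Since findings vary between laboratories, hold some cells overnight before identical staining, and see whether their cortex-to-interior intensity ratio rises.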